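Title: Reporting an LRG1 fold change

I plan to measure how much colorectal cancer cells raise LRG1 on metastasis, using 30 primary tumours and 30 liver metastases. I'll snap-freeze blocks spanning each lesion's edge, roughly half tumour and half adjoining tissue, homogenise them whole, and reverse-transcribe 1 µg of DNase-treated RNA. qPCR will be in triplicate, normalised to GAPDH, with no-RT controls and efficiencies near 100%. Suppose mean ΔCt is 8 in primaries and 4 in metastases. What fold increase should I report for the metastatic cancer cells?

Homogenising a block pools RNA from every cell in it. Your primaries will be roughly half bowel wall and your metastases half liver. LRG1 encodes a plasma protein made abundantly by hepatocytes, so the adjoining liver could supply the entire difference even if the cancer cells were unchanged. GAPDH normalisation cannot correct for that.

The four-cycle shift means 16-fold more LRG1 relative to GAPDH in the mixed tissue, but you cannot report any fold increase for the cancer cells from it. To get that figure, laser-microdissect tumour cells from both sites, check for hepatocyte carryover with albumin mRNA, and repeat the qPCR. RNA in situ hybridisation can confirm which cells express it.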